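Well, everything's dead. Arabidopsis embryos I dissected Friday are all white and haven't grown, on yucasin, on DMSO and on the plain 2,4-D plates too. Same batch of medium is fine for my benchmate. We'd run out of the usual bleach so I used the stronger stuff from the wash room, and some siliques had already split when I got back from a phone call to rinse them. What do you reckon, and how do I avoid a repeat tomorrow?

I reckon the bleach killed them. It was stronger, stayed on longer and could reach the embryos through the split siliques. Yucasin can't explain death on every treatment, and your benchmate's cultures largely clear the medium.

Tomorrow, use the usual bleach if you can. Otherwise check the label, avoid anything thickened or scented, and dilute to about 1% sodium hypochlorite with a drop of Tween 20. For 10% stock, that's one part to nine of water. Give intact green siliques ten minutes on a timer, then rinse three or four times in sterile water. Set out the rinses beforehand so you can stop immediately if interrupted, and discard any siliques that split.

The other possibility is drying or damage during dissection, so work in a drop of liquid medium, let the forceps cool and plate promptly. Choose green, bent cotyledon embryos. If you don't already, give them all a day on plain 2,4-D medium before moving them to their treatments, since going straight onto yucasin can kill even healthy ones.

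As a check, put ten embryos on hormone-free medium and ask your benchmate to dissect ten from the same sterilised batch. They should be growing within three days. If only yours fail, look at handling. If both fail, cut the bleach to five minutes, or try 30 seconds in 70% ethanol alone and accept some contamination risk.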